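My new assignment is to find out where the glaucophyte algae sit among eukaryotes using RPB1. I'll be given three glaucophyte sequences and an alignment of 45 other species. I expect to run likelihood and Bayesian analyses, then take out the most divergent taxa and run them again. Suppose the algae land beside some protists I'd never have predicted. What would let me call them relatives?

At this depth, slowly changing RPB1 sequences can fall into an unexpected clade with excellent support, and taking out divergent taxa can leave it intact. So all my planned runs could agree without establishing kinship.

Most of my time should go on evidence elsewhere in the genomes. I need other genes where these organisms aren't unusually slow, to see whether they group again, and I'll look there for shared derived indels and intron positions.

A rate check is cheap, too. I'll keep each lineage's shortest-branched sequence and count everyone's unique substitutions at otherwise invariant columns. Suspect members go in one at a time, since relatives conceal each other's changes, and near-equal counts are ties. If every member is among the slowest, I won't trust the support. If not, slowness becomes less likely as the explanation. Neither answer tells me why they group or excuses me from checking other genes.

With outside corroboration, I'll call them relatives, slow or not. Without it, my report will say that RPB1 leaves the question unresolved.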